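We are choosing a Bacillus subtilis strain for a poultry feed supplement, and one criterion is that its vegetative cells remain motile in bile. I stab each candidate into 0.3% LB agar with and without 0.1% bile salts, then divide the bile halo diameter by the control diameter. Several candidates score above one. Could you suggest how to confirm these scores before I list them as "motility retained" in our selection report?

Hold off on that label, because your ratio may compare two different gels. As little as 0.1% bile salts can make 0.3% agar softer, so an impaired strain could still score well. Support for this is qualitative and comes from one preparation, so you cannot simply subtract a bias.

Base the selection mainly on microscopy. Grow each candidate with and without bile, film it in that same broth, and measure motile fraction and speed (distance along the track divided by time).

To keep a plate screen, make bile gels with 3.0, 3.5, 4.0 and 4.5 g agar per litre. At incubation temperature, choose the uninoculated gel in which identical beads sink as far in a fixed time as in your control. Include adjacent concentrations in both media, as pore structure may differ, and compare expansion rates at similar firmness alongside growth rates.

Also put gently washed, bile-grown and untreated mid-log cells straight onto bile-free plates and read them early. Equal halos there could mean rapid recovery, so they do not prove motility in bile.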